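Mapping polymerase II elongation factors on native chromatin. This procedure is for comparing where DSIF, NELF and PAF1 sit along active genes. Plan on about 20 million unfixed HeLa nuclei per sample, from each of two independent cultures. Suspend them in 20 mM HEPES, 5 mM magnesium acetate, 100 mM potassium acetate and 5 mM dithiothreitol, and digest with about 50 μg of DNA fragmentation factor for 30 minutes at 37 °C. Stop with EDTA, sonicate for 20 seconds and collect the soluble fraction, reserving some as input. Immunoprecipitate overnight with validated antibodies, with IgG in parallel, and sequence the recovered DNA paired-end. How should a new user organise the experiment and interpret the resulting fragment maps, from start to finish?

Your maps will show DNA protected by complexes that survive the preparation, so the main concern is factor retention. Without fixation, warm digestion, EDTA and overnight incubation could release factors. The moderate salt and brief sonication are gentle, though, and engaged polymerase is very stable. DSIF and NELF should give useful signal, while PAF1 retention is less certain, so a weak PAF1 map would not prove absence.

Magnesium also supports transcription, but washed nuclei lack the nucleotides for appreciable movement. Dithiothreitol can reduce antibody disulfides, although cold IgG usually remains assembled and binds. Diluting it before immunoprecipitation is a cheap precaution.

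Isolate nuclei quickly and cold, with protease inhibitors, and avoid RNase until after capture because nascent RNA contacts these factors. Pilot the digestion to give mostly mononucleosomes, stop with EDTA in excess of magnesium, and blot the soluble and pellet fractions for each factor. Split each culture's digest among input, IgG, the three antibodies and ideally Pol II. Wash gently, purify the DNA and preserve inserts down to about 30 bp.

Plot fragment length against position from the start site, oriented by gene direction. Expect NELF and DSIF on short polymerase footprints around the pause, roughly 20–60 bp downstream, and on fragments of roughly 180–200 bp where polymerase abuts the first nucleosome. DSIF should continue into genes, and retained PAF1 should lie mainly beyond the pause. Compare profile shapes against input and Pol II, since peak heights across antibodies do not measure relative abundance, and long fragments locate the whole protected complex.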